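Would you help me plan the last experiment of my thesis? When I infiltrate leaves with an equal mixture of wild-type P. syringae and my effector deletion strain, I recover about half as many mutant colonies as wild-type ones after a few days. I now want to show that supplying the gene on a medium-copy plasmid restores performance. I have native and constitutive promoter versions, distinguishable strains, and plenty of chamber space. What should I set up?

Build the experiment around a harvest late in the population plateau. The first day you can see a defect may be much too early to see it corrected. A plasmid that appears useless on day 4, and partly effective at best on day 7, can give apparently full rescue by day 14.

1. Follow wild-type growth in your host and pick three dates: active multiplication, plateau onset and the late plateau with symptoms. Days 4, 7 and 14 suit bean at 5 × 10⁴ CFU/ml. Record the last as primary and inoculate enough plants to get there.

2. Use the native promoter first. Constitutive expression is no dependable shortcut, and at high levels it can handicap even wild type.

3. Prepare separate 1:1 mixtures of wild type with the mutant and with the complemented mutant. Harvest both on all dates, using at least three replicates in each of three experiments. Include an empty-vector control and score plasmid retention before distrusting any late samples.

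4. Compute the competitive index by dividing the test-to-wild-type ratio from the leaf by the same ratio from the inoculum. Run statistics on its logarithm.

5. For each date, confirm that the mutant is attenuated, then ask whether the complemented index is significantly higher. If it isn't, you have no detectable rescue. If it is, a value below 1 indicates partial rescue, and one indistinguishable from 1 fits full rescue. Give confidence intervals, because scatter can hide a remaining defect.

6. If even the last harvest is negative, compete construct-bearing wild type against ordinary wild type in leaves and rich broth. A penalty in broth points to general burden or toxicity, and one confined to leaves points to an infection-specific effect. Then consider independent deletions and single-copy chromosomal complementation.

Treat these dates as provisional, since support comes from few genes in one host and the delay is unexplained. Should your defect fade with time, judge rescue while it persists.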